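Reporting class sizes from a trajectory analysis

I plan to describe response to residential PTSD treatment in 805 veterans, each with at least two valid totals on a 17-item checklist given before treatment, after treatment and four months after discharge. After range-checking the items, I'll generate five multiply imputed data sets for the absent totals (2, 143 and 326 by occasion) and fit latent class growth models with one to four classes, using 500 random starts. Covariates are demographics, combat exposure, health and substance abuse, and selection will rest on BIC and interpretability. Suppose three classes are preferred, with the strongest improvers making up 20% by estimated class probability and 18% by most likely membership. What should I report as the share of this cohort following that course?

Let's count what we're filling in: 471 of 2,415 totals, about 20%, including 40% at follow-up. Imputing from a single population can blur distinct trajectories, so could that change our classes?

Nobody lacks more than one score. All 326 missing follow-up have their treatment change observed, and the 143 missing discharge have baseline and follow-up. Of our roughly 161 strong improvers, perhaps 65 lack follow-up. Even losing a quarter of those to other classes would move the share only two points. Substantial distortion would need classes distinguished mainly after discharge, or much hidden relapse among nonresponders. Refitting the observed scores by full-information maximum likelihood would check the imputation's effect on class number and size, though it cannot reveal hidden relapse.

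Now we set 161 beside the roughly 145 assigned by most likely membership. Assignment discards partial probabilities and often shrinks a small class that overlaps a larger one, so that gap is unsurprising. The model's estimate retains those probabilities.

We should report that an estimated 20%, about one in five, followed the strongly improving course, pooling matched classes across imputations and giving a confidence interval. We can list 18% separately as the share assigned, alongside entropy and the missing-at-random assumption.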